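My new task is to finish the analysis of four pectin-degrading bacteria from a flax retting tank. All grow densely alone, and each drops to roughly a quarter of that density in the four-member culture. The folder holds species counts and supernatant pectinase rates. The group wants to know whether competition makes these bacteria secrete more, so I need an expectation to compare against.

If I assume fixed output per cell, I expect a quarter of the summed monoculture activities. But suppose each strain already reaches its enzyme ceiling at that lower density. The mixture would then show about four times my expectation, and I would announce stimulation where there was none. Even strong growers that merely decline need calibrating.

So I will grow each alone to final densities from below its mixed count up to its usual yield, holding pectin and incubation time constant. I cannot assume pectinase saturates, so I will compare a proportional fit with V(n) = un/(K + n), where u is the ceiling and K the density giving half of it. I will also blend supernatants to confirm that rates add, since synergy or enzyme destruction would rule this approach out.

Adding the curves at coculture counts gives P. Adding them at monoculture counts gives S, which should match my benchmark, the plain monoculture sum. I will present P − S as the effect of lost cells and observed minus P as apparent secretion change, both with propagated errors. Calling the latter regulation remains an inference.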